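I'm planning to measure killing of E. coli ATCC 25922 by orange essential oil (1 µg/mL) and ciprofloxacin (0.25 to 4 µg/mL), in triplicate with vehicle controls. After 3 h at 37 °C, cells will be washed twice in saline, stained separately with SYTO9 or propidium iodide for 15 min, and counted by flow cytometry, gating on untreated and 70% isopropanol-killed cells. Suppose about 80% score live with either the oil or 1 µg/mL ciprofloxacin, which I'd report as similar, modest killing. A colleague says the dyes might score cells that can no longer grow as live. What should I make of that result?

Your colleague's concern depends on how each agent kills. Orange oil acts mainly on membranes, so propidium iodide is a reasonable indicator of its damage. Ciprofloxacin traps gyrase and topoisomerase IV on DNA, causing lethal breaks while cells can remain intact, often as filaments, for hours. Isopropanol controls won't reveal this because they die by membrane disruption.

The discrepancy is likely to be large. This strain's ciprofloxacin MIC is about 0.008 µg/mL, so 1 µg/mL is roughly 100 times that. After three hours I'd roughly expect 99% or more to have lost colony-forming ability, even with 80% excluding dye. By contrast, 1 µg/mL is a very low essential oil dose, so most of those cells probably are viable.

Also, SYTO9 used alone stains both intact and damaged cells, so your 80% is meaningful only if it comes from propidium iodide exclusion.

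I wouldn't report similar, modest killing. The result shows at most similar membrane integrity, probably concealing extensive killing by ciprofloxacin and little by the oil. Plate washed, serially diluted samples at zero and three hours alongside vehicle controls, report killing as log reduction in CFU, and label the cytometry as membrane permeabilisation.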